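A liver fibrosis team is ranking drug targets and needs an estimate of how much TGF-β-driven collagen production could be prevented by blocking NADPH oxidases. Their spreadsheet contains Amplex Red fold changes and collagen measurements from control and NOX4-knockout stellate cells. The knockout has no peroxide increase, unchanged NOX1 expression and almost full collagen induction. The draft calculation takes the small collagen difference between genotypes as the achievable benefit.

Let B be basal output and S the stimulated increment. Fold change is (B + S)/B, so when S vanishes it equals one, however large B becomes. NOX1 can raise B without changing expression, possibly through increased p22phox. The genotype difference may therefore miss nearly all oxidase dependence.

Compare all four rates as H₂O₂ / (mg protein × hours), measure p22phox and other partners, then transiently silence NOX1 in the knockout. Once output is demonstrably low, estimate dependence as 1 − (remaining collagen induction / control induction). Reports conflict, so confirm in a second line before ranking targets.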